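Simply making a plant extract can turn some of its arogenate into phenylalanine. I read today that the mild acidity of an unbuffered extraction does it, so plants rich in this precursor seem to hold more phenylalanine than they do.

I also read about RNA sequencing libraries contaminated with byproducts of their own primer. Possibly the copying enzyme treats the primer's free end as it would an RNA's end, making convincing false tags. In both cases, preparation seems to act on more than its intended target and manufacture something plausible.

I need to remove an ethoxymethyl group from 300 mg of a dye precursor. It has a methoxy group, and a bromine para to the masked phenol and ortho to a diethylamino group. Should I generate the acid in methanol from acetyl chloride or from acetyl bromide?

My acid corresponds to the extraction, and my electron-rich brominated ring to arogenate. I could make close relatives and weigh them as product. Unlike the plant chemists, I can't avoid acidity, but I can choose the counterion.

On the corresponding methoxymethyl ethers, HCl can strip bromine and also put chlorine in its place, probably through reversible bromination. With HBr, any released halogen can only restore bromine. I'll take acetyl bromide, adding 4 equivalents slowly in dry methanol at −60 °C, allowing 30 minutes cold and 12 hours at room temperature, and evaporating to the hydrobromide. Since my protecting group differs, I'll check 10 mg by LC-MS first.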